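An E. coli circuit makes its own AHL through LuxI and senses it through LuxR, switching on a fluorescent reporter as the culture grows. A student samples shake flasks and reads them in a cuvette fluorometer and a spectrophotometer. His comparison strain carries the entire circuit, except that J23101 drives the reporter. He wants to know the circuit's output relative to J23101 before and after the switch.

Question 1. Why might this closely matched strain give a misleading ratio?

It contains LuxR and makes AHL, a combination that can repress J23101. As the signal accumulates, the denominator may shrink and exaggerate the switch. A halved reference doubles the apparent output, and healthy growth offers no reassurance.

Question 2. What should he divide by?

Since these cells supply their own AHL, he should omit luxR from the reference, keeping the backbone, reporter, ribosome binding site and promoter–reporter junction. AHL alone is not known to repress J23101. From blank-corrected fluorescence F and optical density OD, he calculates S = (dF/dt)/OD within exponential growth. Both circuit values are divided by the LuxR-free reference's average S. He measures the cassette's burden separately, comparing reporter output with and without LuxR in cells lacking LuxI.

Question 3. Is the original comparison strain still useful?

Yes, as a diagnostic, because little is known about how widely the repression occurs. If J23101 falls only when both LuxR and LuxI are present, while a PlacIQ control stays level, the repression is specific.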